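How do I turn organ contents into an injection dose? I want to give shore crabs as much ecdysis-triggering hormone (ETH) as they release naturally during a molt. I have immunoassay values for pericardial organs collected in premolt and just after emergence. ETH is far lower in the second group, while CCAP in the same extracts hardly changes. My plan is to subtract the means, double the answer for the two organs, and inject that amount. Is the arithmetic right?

Base the dose on the hemolymph peak instead: dose in pmol = desired rise in nM × hemolymph volume in ml. ETH peaks at roughly 2 nM, so a crab with 10 ml needs about 20 pmol as a starting dose. This ignores clearance, so check titers after injection. Confirm the natural peak by bleeding crabs just before emergence is complete, and verify that the immunoreactivity co-elutes with synthetic ETH on HPLC.

Your subtraction may be counting hormone left in the carcass. ETH is concentrated on the anterior and posterior bars, which are easily lost when the organs turn transparent and fragile around the molt. That alone can mimic about 95% depletion. CCAP occurs throughout the organ and barely registers the loss. A recovery control must share the target's location.

If you also want the change in stores, collect organs immediately before and after ecdysis, and extract only those with both bars verified intact. Whether stores really fall is unresolved. Report your existing values as amounts recovered, possibly affected by tissue loss, and derive no dose from them.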